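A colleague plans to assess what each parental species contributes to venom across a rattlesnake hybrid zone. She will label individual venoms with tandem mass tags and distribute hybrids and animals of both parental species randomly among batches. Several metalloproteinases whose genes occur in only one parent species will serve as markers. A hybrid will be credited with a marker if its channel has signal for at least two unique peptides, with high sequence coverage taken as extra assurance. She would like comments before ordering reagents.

The scoring rule needs to change. Once positive and negative venoms are combined in a batch, an absent protein can show nearly all the peptides detected for it in that batch. Both of her criteria could then be met in every channel, making hybrids appear to express markers from both parents regardless of what they make.

The most valuable revision is to put known negatives for every marker in every batch, which random allocation does not guarantee. She should proceed as follows.

First, choose reference animals from each parental species, confirming by DNA which marker genes they lack. Their venoms should still contain related metalloproteinases. Reserve channels for them throughout, including a strong positive for each marker, and randomize the hybrids among the remaining channels.

Second, search all batches with the same settings. Examine an abundant family member expected in every animal so that an underloaded channel is not mistaken for a missing marker.

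Third, divide each unique peptide's intensity in a hybrid by its intensity in that batch's negatives, and look for consistent elevation across peptides. Positives are usually around nine times stronger, but weak peptides and some batches give only a two- or threefold difference. The parental references will show what separation each batch offers, so she should not impose a universal ninefold cutoff.

Fourth, credit a marker only when it stands clearly above the negatives. A background-level channel is probably negative, although it could conceal very low expression. Test representative calls and all close ones with genomic sequencing, full-length transcripts or a specific antibody.

With individual injections she could compare both abundance and coverage of the unshared, detectable sequence, taking patchy traces as likely absence. That coverage test is lost on pooling. I recommend that she keep the multiplexed design, order enough labels for parental references in every batch, and score by intensity.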